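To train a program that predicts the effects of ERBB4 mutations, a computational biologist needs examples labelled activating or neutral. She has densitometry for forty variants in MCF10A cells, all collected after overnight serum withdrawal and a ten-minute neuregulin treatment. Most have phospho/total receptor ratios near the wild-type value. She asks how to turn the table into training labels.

Each entry yields F = variant phospho/total divided by wild-type phospho/total, for one treatment only. After a pulse, both neutral and activating variants can give F ≈ 1. Hence that value cannot imply neutrality, and such labels would teach the program false negatives. Leave those variants unlabelled and remeasure F where growth advantages show: after eight EGF-free days in 10% serum, with and without continuous neuregulin. Label reproducible F > 1 activating. Support for this schedule is narrow, so confirm that the known activator S303F exceeds one in each run.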